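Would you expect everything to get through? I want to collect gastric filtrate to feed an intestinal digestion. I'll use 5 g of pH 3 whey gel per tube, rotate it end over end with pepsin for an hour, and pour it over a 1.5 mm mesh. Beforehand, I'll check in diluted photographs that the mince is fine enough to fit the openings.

Best answer: That check tests pieces one at a time, but they will be poured as a crowd. Being small enough individually doesn't ensure passage when neighbours can bind together.

Your photographs are therefore likely to be optimistic. If you assumed complete transfer, you would overestimate the protein entering the intestinal stage, and so underestimate its digestibility there.

With mince around 1.3 mm, allow for something like a fifth staying behind, though that figure is tentative. Gel set at pH 3 is sticky, and its fragments probably hold together through gentle rotation, whereas similar pH 5 mince all passes. To see the size that the mesh encounters, photograph a spare digest at one hour, gently poured out in its own liquid, and measure connected masses whole before you dilute anything. Keep sieve rinsing minimal and consistent, and calculate the intestinal dose from blank-corrected filtrate nitrogen.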